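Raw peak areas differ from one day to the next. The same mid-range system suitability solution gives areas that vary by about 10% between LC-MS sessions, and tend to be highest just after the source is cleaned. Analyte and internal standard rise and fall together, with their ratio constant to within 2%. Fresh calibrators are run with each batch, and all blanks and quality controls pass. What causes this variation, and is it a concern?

This is normal variation in instrument sensitivity, and it is not a concern. A 10% change between sessions is modest for LC-MS, and a ratio steady to within 2% shows that your internal standard is doing its job.

The usual contributors, likeliest first, are:

1. Deposits build up on the source and inlet, reducing ion transmission. This is why areas are highest after cleaning.
2. Small differences in probe position, needle condition and gas flow change the ionisation efficiency.
3. Each batch of mobile phase differs slightly in additive concentration and background contaminants.

These affect analyte and internal standard alike, so they cancel in the ratio, and your fresh calibrators account for each day's response.

Carry on as you are, and base system suitability on the area ratio, retention time, peak shape and adequate signal at the lowest calibrator. For raw area, a generous minimum based on your own history is more useful than a tight window.

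It is worth plotting the suitability area over time with cleaning dates marked, since this shows how often the source really needs attention. After cleaning, run a few matrix injections to let the response settle. You only need to investigate if cleaning stops restoring the signal, the ratio starts drifting, or the lowest calibrator approaches your signal-to-noise limit.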